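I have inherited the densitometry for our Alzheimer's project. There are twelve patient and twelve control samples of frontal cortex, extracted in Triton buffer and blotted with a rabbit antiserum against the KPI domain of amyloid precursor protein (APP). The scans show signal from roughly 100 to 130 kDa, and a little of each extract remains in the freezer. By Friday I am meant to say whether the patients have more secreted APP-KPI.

These signals arise wherever the antiserum finds KPI, whether or not the protein was secreted. Cortex can give an extra band near 100 kDa, possibly immature APP or its relative APLP2, that neither sAPPα nor sAPPβ antibodies recognise. Summing everything would count it. Evidence for this is limited, so I'll co-probe our extracts with cleavage-specific anti-sAPPα and box only the upper KPI band overlapping the upper sAPPα band. Because Triton also extracts full-length APP, which migrates alongside, I'll report pooled APP-KPI. Friday's secretion question needs measurements from the cleavage-specific antibodies themselves.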